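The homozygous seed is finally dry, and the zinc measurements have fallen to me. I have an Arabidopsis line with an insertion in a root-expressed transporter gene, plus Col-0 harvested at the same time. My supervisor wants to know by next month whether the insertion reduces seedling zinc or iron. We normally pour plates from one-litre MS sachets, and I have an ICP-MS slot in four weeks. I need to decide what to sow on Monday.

My first thought was to put both lines on sachet plates, but I don't know everything in those sachets. Some commercial MS has citrate added beyond the standard ingredients. As little as 50 µM can pull iron down and leave a susceptible mutant with around half the control's zinc. Neither sowing side by side nor running the medium through ICP-MS would expose that.

So I'll mix standard MS salt by salt and split it three ways. Adding 0, 0.5 and 1 mL of 100 mM citrate per litre gives me 0, 50 and 100 µM. Sachet medium will be a fourth condition, with everything at pH 5.7, and I'll ask the supplier about chelators.

Each line needs three pools of about 200 seedlings per condition, taken exactly on day 10. I'll sow extra for day 13, since a gap can emerge with age even without citrate.

Then I'll work out insertion-to-Col-0 ratios and fit genotype, citrate and their interaction. Little is known across mutants, so mine may not respond. A deficit seen only with citrate would still be real, and I'd describe it as conditional.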